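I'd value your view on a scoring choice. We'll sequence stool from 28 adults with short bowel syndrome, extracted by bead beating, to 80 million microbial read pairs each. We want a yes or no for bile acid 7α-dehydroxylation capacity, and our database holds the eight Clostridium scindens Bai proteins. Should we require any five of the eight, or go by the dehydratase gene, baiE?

Most people would fear missing so short a gene, but your depth should give about eleven baiE fragments from a carrier at 0.1%.

I'm more concerned about treating agreement among markers as proof of identity in an unusual population. If outsiders share the whole set, they pass every test together. In mouse marrow cultures, the standard combination of markers for type 2 dendritic cells also selects precursors, whose avid antigen uptake is then credited to the dendritic cells.

Your outsiders are probably bacteria with enzymes related to the Bai proteins. In short bowel stool, baiA, baiB, baiCD, baiF and baiH can all appear with hardly any secondary bile acids. Those five alone would satisfy your first rule, awarding patients a capacity they lack.

Go by baiE, though the evidence for it is still thin. Finding baiG or baiI strengthens a call, but some producers lack one or the other. Your database would give unreliable negatives, so add uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Simply lowering the cutoff could let in baiE-like genes from outside complete operons. With the wider references, start at 80% identity over 30 residues, require two independent fragments, and check a subset against fecal bile acids.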